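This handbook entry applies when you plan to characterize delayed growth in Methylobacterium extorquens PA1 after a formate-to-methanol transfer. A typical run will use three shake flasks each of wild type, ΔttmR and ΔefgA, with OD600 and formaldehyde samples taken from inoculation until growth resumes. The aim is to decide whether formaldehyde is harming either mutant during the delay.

Assay the cells and their survival along with the medium. Both mutants reach several times the wild-type external concentration, but only ΔefgA accumulates extra formaldehyde internally and loses viability. Medium alone makes ΔttmR look poisoned too.

1. Use formate precultures and lanthanide-free medium throughout. Lanthanum or prior acclimation to methanol removes ΔttmR's clear excess release.

2. Set each flask to an OD600 of 0.2, so that pellets contain enough material.

3. Sample all strains repeatedly during the lag, because a single sample can miss the peak and wild type defines what is normal.

4. Measure viability each time, since dying cells can pass for slow ones. Count colonies, or read luminescence 5 minutes after mixing 100 µL each of culture and BacTiter-Glo. The two agree in PA1.

5. Spin 5 mL at 16,000 × g. Remove the supernatant thoroughly and assay it separately to keep the pools distinct.

6. Resuspend in 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl. Keep the volume small to preserve signal, and record it for the calculation.

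7. Bead-beat five times for 1 minute, resting tubes on ice for 2 minutes after every round to limit heating. Spin out debris, which scatters light.

8. React 50 µL of lysate with 50 µL of 34 mM Purpald for 20 minutes, then develop the color with 33 mM periodate. Read at 550 nm, treating standards identically so that their color is comparable.

9. Undo the dilution: internal concentration = lysate concentration × resuspension volume ÷ total cell volume.

10. Spike one lysate to reveal poor recovery. Multiply residual medium volume by external concentration to estimate carryover, which could mimic buildup.

11. Plot both pools and viability against wild type. Report support for toxicity when the internal pool is raised and viability falls. When only external formaldehyde is raised, record excess release and investigate other causes of the delay.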